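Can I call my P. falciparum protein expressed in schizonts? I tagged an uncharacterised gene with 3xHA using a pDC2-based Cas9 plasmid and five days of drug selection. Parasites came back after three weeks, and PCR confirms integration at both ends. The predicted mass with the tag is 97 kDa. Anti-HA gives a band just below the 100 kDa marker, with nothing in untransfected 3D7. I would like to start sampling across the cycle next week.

Calling it now could credit your gene with a signal that belongs to Cas9. Many pDC2 plasmids put 3xHA on Cas9, and recovered parasites can still express it. It runs near 168 kDa and can give a second band near 95 kDa. Untransfected 3D7 lacks both, and integration PCR identifies neither.

Look at your map. If Cas9 has HA, blot stage-matched schizonts from 3D7, your line, and a line carrying the same Cas9 but no other HA tag, perhaps one edited elsewhere. Make sure that last line shows the 168 kDa band, or it cannot reveal fragments. Run the gel far enough to separate 97 from 95 kDa, and image everything. Your protein is the band neither control has, possibly just above a shared one.

Also try anti-Cas9, which may miss fragments, and PCR for retained plasmid. The smaller band is only inferred to be a breakdown product, and how often Cas9 persists is unknown. If the bands coincide, use a target antibody, another tag or a verified Cas9-free clone before your time course.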